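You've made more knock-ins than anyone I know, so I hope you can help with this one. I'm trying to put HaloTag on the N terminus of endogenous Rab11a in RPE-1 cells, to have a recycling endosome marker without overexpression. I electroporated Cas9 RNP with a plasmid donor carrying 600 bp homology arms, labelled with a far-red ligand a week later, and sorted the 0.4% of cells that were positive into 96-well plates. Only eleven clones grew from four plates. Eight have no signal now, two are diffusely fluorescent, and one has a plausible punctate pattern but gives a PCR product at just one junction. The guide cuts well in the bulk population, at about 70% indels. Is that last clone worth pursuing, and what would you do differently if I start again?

Give that clone a week of checks, but start again in parallel. One missing junction could be a failed PCR, though it often means partial repair or backbone integration. Amplify across the locus with both primers outside the arms, sequence both alleles, and test for backbone. Blot for Rab11a and Halo, expecting a fusion near 58 kDa, and check overlap with internalized transferrin. Keep it if these pass. With 70% indels, the untagged allele may well be disrupted.

Your negative clones suggest that the sort mostly caught background or transient donor expression. Next time, wait 10 to 14 days, label with 100 to 200 nM JF646 ligand for 30 minutes, wash thoroughly, and gate against labelled donor-only cells. Sort a pool, expand it and sort again before cloning in 50% conditioned medium. The pool may even be sufficient for a marker.

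To improve insertion, check that the cut is within about 10 bp of the start codon and that the donor cannot be recut. Your arms are fine. Add a DNA-PK inhibitor, such as 1 µM AZD7648, for 24 hours, and check final clones for large deletions, which it can promote.

If yields stay low, put a blasticidin resistance gene and P2A ahead of Halo in a promoterless donor. Avoid puromycin, as hTERT RPE-1 cells are usually already resistant.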